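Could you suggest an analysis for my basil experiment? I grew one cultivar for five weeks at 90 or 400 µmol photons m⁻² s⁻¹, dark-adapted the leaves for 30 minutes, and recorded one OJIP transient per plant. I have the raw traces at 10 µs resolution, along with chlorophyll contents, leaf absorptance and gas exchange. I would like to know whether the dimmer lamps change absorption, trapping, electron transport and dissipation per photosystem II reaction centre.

Work from the raw traces, because standard JIP-test fluxes assume independent photosystems. Growth light can alter connectivity, the passing of excitation from closed centres to open ones. This flattens the early rise and lowers the calculated fluxes most in the better-connected group, which can create or reverse a lamp effect.

1. Extract F50, F100 and F300 (50, 100 and 300 µs), FJ (2 ms) and the maximum Fm.
2. Calculate VJ = (FJ − F50)/(Fm − F50) and W = (F100 − F50)/(FJ − F50).
3. Calculate the unconnected expectation, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Obtain the curvature, C = (WE − W)/[VJ × W × (1 − WE)], and inspect traces giving negative or extreme values.
5. Multiply each plant's four standard fluxes, calculated with F50 as origin, by its own 1 + C.
6. Test corrected fluxes, uncorrected fluxes and connectivity, p = C/(C + VJ), between lamps.

Report any difference that vanishes or reverses as model-dependent. The correction has had little validation, so check which version fits your chlorophyll contents and CO₂ gain per absorbed photon.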